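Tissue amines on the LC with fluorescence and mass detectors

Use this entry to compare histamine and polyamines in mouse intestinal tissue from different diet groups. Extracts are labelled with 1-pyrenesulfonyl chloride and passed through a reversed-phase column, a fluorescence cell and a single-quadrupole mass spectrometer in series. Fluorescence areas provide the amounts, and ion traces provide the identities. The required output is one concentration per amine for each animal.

1. Hold extracts at 60 °C and about pH 9.6 for 15 minutes with reagent in a few hundredfold excess, then stop the reaction with proline. Stay below pH 10 to preserve signal.

2. Set the fluorescence cell to excite at 350 nm and collect near 486 nm. This selects the excimer emission of multiply labelled amines. Histamine does produce it, though considerably more weakly than putrescine.

3. Acquire full-length runs of a reagent blank and of each amine individually at several concentrations. Expect one peak from each linear polyamine, but allow for three distant peaks from histamine. A narrow, scheduled acquisition window would miss two. The pattern rests on limited evidence, so record the count and times on this instrument.

4. Confirm that each candidate increases with the amount injected, emits as an excimer and is absent from the blank. Extract m/z 640 for protonated histamine with two labels, and m/z 376 for one label. Several confirmed peaks at 640 point to isomers and should not be rejected as incomplete labelling.

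5. Locate the histamine peak eluting shortly after cadaverine, and modify the gradient until resolution is 1.5 or higher. The mass detector can tell them apart when they overlap, but the fluorescence cell cannot and would count both as cadaverine.

6. Add up the fluorescence areas of all verified histamine peaks, treating standards and tissues identically. Taking only the best mass match costs sensitivity and can distort group differences if its portion of the total varies.

7. Check the slope in spiked tissue against that of pure standards. Suppression can be severalfold and differs among amines, so a 1,7-diaminoheptane internal standard may not compensate. If slopes disagree, spike portions before extraction, regress area on added concentration and report intercept divided by slope.

8. Carry independently spiked portions through the procedure, because histamine recovery can remain incomplete even with calibration in matrix.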